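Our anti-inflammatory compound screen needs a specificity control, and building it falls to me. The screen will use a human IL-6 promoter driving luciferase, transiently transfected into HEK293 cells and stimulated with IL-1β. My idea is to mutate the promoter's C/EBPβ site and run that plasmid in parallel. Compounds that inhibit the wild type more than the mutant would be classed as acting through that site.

This control only works if the site contributes in our cells. Mutating the activating C/EBPβ site of HPV18 or HPV33 cuts activity about fourfold in HeLa but scarcely affects it in C33A, possibly through a lack of BRM and BRG1 remodellers. Other labs' findings vary, and IL-6 could differ, so I'll check. Before screening, I'll compare stimulated mutant and wild type in three independent transfections of HEK293 and a second line, preferably one that reveals a known C/EBPβ activating site. If HEK293 shows a drop, I'll plan around it. If only the second line does, the specificity test moves there.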